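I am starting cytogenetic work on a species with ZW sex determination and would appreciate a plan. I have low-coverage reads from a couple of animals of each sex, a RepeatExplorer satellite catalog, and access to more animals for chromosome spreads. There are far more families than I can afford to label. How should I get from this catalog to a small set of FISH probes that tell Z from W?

Your most important decision is to keep at least half the probes for families chosen regardless of sex bias.

The female/male ratio is approximately R = (A_female + Z + W) / (A_male + 2Z), where A, Z and W are a family's amounts on the autosomes and each sex chromosome. A large A hides W enrichment, and R cannot see differences in position. Variation in A between animals can also create your highest ratio, with an excess large enough to pass any read-count filter.

1. Normalize abundances to library size and calculate R.
2. Retain rare families, even below 0.02% of the genome, if they have R ≥ 2 or no male reads. They are noisier but can be W-exclusive.
3. Assign up to half the probes to families with R ≥ 2, no male reads or R < 0.75. Begin with the most abundant in each direction, then move to rarer ones.
4. Choose the rest ignoring R, beginning with families found on the sex chromosomes of relatives.
5. Add families sharing a supercluster with ribosomal DNA, especially if silver staining shows a nucleolar organizer on the suspected sex pair.
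6. Finish with clearly tandem families, mixing the most abundant with some at around 0.1–0.25%. The top few may be diagnostic, dispersed or present on every centromere, and only hybridization will tell you.
7. Hybridize several animals per sex, including the sequenced ones if possible. Score arm, position, number of sites and intensity.
8. Where a probe marks both Z and W, orient the arms with a second marker in another color. Confirm the difference across animals, since Z sites vary too.

Treat the split and abundance ranges as judgment calls. They come from a few species, and the advice on rare families from just one with a highly differentiated W. A barely differentiated pair may have no diagnostic satellite.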